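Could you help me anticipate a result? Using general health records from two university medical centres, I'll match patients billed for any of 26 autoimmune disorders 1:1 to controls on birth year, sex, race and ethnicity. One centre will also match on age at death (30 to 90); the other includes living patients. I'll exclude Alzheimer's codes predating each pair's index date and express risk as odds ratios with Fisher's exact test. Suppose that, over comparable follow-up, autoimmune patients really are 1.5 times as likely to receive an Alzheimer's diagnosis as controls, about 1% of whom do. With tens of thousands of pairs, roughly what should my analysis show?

You should see an odds ratio of about 1.5, with a confidence interval comfortably above 1 and a small Fisher's p-value.

If 1% of controls receive an Alzheimer's diagnosis, then 1.5% of autoimmune patients do. An odds ratio can overstate a risk ratio, but the gap only becomes appreciable when the outcome is common, roughly 10% or more. Here the calculation is (0.015/0.985) divided by (0.01/0.99), or 1.508. That difference from 1.5 is far smaller than your sampling error, so you can read the result as about a 50% higher risk of diagnosis.

For precision, what counts is the number of diagnoses. With 20,000 pairs, you would expect about 300 among autoimmune patients and 200 among controls. That gives a 95% interval of roughly 1.26 to 1.81 and a p-value on the order of 0.00001. With 50,000 pairs, the counts become about 750 and 500, and the interval narrows to roughly 1.35 to 1.69. Power at the 5% level is about 99% or better in both cases.

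Under your assumptions, each centre should give an estimate near 1.5, with a wider interval at whichever has fewer diagnoses. In absolute terms, you are looking at about five extra Alzheimer's diagnoses per 1,000 autoimmune patients over the follow-up period.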